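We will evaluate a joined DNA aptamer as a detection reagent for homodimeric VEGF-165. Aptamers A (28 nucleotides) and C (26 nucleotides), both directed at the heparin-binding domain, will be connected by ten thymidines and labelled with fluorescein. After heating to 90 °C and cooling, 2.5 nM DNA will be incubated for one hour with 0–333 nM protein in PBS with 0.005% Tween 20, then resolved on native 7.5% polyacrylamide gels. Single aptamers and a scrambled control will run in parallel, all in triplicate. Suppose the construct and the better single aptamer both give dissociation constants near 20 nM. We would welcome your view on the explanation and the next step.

I first wonder whether ten thymidines can bridge the dimer's two heparin-binding domains, since A and C probably compete within one. The linker spans roughly 3 nm relaxed and 6 nm stretched. However, the aptamers add reach and the domains are flexibly attached, so insufficient length is possible but hardly established.

Heating and cooling could also let the joined arms pair with each other, while fluorescein or the linker could disturb a terminal stem. Disabling one arm would fully explain the result, and PBS, with little potassium and no magnesium, may leave marginal folds vulnerable.

Could the assay impose a common floor? With 2.5 nM DNA, roughly 90% of the protein would have to be inactive or stuck to tubes. Dilute Tween limits adsorption and should spare the protein, so I doubt that. Dissociation in the gel should penalize the single aptamer more, making concealed avidity unlikely.

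Provided the scrambled DNA stays unshifted, I would conclude that joining gives no useful gain, most likely because one arm supplies nearly all the binding. These data cannot say why. I would next scramble each arm separately within the construct to see whether both remain functional, and compare 20- and 40-thymidine linkers. Improvement requiring both arms would implicate spacing. Otherwise, I would keep the single aptamer or pair it with one against the receptor-binding domain.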